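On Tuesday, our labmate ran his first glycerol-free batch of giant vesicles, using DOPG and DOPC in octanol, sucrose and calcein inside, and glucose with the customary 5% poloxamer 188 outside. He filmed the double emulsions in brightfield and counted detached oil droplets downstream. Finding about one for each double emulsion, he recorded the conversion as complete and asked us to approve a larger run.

That tally could score burst vesicles as successes, since both shed oil. Glycerol-free droplets can rupture while dewetting in 5% poloxamer, although labs inexplicably range from losing nearly all to having no trouble. He should label the membranes and check a pilot batch for trapped calcein. If it has escaped, he should try 0.1% w/v outside. Should separation then stall without salt, the options are slower confined flow (about 1 mm/s), extra lipid or DOPG, or a one-minute spin at 2,000 × g. Only one setup supports these, so each needs checking.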